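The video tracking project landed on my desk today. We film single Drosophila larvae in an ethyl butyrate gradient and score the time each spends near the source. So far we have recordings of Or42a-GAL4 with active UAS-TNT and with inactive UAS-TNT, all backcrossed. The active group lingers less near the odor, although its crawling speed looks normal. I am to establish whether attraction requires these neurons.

Normal speed does not establish normal smell. The active strain can apparently weaken attraction without any driver, and inactive TNT cannot mimic leaking active protein. Backcrossing keeps the insertion, too. The evidence comes from one odor and assay, so I will check our arena by crossing both TNT lines to the background strain. I will fix the lowest source concentration that attracts those larvae and the driven inactive control strongly and similarly, then film all four genotypes together. Silenced larvae must score below both driven inactive and driverless active larvae.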